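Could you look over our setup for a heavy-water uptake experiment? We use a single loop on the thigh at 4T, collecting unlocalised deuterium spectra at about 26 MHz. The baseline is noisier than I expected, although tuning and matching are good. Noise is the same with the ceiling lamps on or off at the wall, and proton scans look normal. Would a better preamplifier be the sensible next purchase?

Deuterium spectra can pick up noise from lamps that are switched off, probably because their drivers remain powered. Your two matching readings could therefore both be contaminated.

Before buying anything, ask facilities to find the lighting breaker, perhaps in the technical room, and confirm that switching it is permitted and spares the safety systems. On a phantom, repeat noise-only scans at fixed settings with lamps on, wall switch off and breaker off. Treat breaker-off as the reference. If it is consistently quietest, acquire that way. A benefit is not guaranteed, and if all three agree, investigate elsewhere.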